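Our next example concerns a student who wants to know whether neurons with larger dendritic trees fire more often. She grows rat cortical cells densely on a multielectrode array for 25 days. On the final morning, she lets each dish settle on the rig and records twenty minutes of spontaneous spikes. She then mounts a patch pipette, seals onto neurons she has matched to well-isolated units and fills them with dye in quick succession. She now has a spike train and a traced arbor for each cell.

Can she use all twenty minutes? Remember when patching distorts a firing rate. An approaching pipette mechanically provokes a calcium wave, and the neighbors it recruits are more excitable for several minutes afterward. If you count spikes following a nearby seal, you first allow five to ten minutes, preferably ten.

Now look at the order of her morning. The spike trains were complete before she even mounted a pipette. The array had been lying under the cells since plating, so nothing approached or indented them during the recording. Her dye fills may well have set off waves, but those cannot alter spikes already saved, and all she took from the fills was anatomy.

So she proceeds as anyone would. She checks the spike sorting, divides each unit's count by 1,200 seconds and sums the dendritic length of the matching cell. She then plots rate against length and estimates the association, allowing for the fact that cells in one dish are not independent. She keeps the entire recording, and her protocol needs no added wait.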